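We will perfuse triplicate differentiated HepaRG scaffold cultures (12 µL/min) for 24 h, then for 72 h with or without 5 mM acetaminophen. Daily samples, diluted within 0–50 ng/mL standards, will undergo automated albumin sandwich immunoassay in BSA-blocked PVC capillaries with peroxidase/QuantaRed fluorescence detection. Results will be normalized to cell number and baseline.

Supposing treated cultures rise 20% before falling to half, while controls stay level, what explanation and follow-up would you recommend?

The first consideration is whether the capillary assay could create this pattern. Capillary variation, drift or fluorescence saturation can distort readings, but samples are diluted into the standard range and controls pass through the same system. An artefact would have to affect only treated samples, first upwards and then twofold downwards. Acetaminophen can react with peroxidase, but it is diluted and washed away before detection in a sandwich assay, and a constant dose would hardly reverse its effect over time. Measurement error is therefore an unlikely explanation, particularly for the halving.

Normalization affects the interpretation more. If cell number is measured only at the start, the decline combines cell loss with reduced secretion by survivors. Either would still represent toxicity. Leakage from injured cells might contribute to the early rise, but hepatocytes store little albumin relative to their daily output, so leakage alone is unlikely to sustain a 20% excess.

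The likeliest explanation is a modest, transient stress-related increase in albumin output followed by real acetaminophen injury. Differentiated HepaRG cells can convert the drug to NAPQI, and 5 mM over 72 hours can plausibly deplete glutathione, damage mitochondria and halve secretion. The early rise is the less certain feature and does not show improved function. Follow-up should include a dose series with closer sampling during the first day, measuring glutathione, ATP, LDH release, viable cell number and albumin mRNA. These would separate altered synthesis from leakage and cell loss, while protection by N-acetylcysteine would support the proposed mechanism.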